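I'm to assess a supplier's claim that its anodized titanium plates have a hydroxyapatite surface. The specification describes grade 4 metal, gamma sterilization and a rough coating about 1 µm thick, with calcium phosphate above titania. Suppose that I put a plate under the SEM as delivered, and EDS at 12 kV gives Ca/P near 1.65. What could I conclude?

The layer I care about is shallower than the region I'd sample. Any such measurement returns a blend, which can hit a target value by accident. Here the beam would take in the inner oxide too, and roughness might add its own distortion. I could approve plates that carry no detectable apatite.

So I could conclude very little. These coatings can read up to about 0.5 higher face-on than in section, which leaves room for a section value near 1.15. On the little evidence available, sections track diffraction more closely. I'll collect a thin-film diffraction pattern, then polish a perpendicular section and run at least three line scans at ten points per micrometer. The usual 2 µm window is too wide here, so I'll average the outermost 0.5 µm, expect some residual mixing, and accept the claim only if diffraction also shows apatite.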